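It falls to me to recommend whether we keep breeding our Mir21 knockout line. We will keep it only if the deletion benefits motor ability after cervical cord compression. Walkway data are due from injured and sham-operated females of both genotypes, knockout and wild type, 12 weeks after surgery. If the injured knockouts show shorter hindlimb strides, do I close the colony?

I cannot close it on strides. In females at 12 weeks of this injury, knockouts step shorter than wild types yet swim faster and last longer on a rotating rod, so I would be discarding the better performers. I will film all four groups swimming at 25–30°C and calculate speed from continuous swims clear of the walls. I will also compare strides at matched speed, check whether shams share the gap, and count paw withdrawals to a filament, since pain is one suspect. I will report conflicting results separately and keep the breeders until the swim is scored.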